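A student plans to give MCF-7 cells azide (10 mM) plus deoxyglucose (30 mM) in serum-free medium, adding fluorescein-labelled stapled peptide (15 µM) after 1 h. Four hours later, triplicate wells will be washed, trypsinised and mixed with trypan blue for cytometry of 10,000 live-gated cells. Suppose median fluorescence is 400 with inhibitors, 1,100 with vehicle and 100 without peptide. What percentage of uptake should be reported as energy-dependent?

The cells will spend five hours in total with both respiration and glycolysis inhibited, which raises the question of whether the lower signal simply comes from dying cells. For that to explain the result, dead or leaky cells would have to make up a substantial part of the population being measured. That is unlikely here. MCF-7 cells generally keep their membranes intact through a few hours of ATP depletion, the washes remove cells that have detached, and the live gate excludes those that take up trypan blue. Any deaths would mainly lengthen the time needed to collect 10,000 events, and a few damaged cells slipping through would barely move a median. Trypsin and trypan blue also remove or quench much of the surface-bound peptide, so the signal can reasonably be read as peptide inside intact cells.

The calculation therefore needs only a correction for autofluorescence. Uptake with vehicle is 1,100 − 100 = 1,000 units, and uptake with inhibitors is 400 − 100 = 300 units. The fraction lost is (1,000 − 300)/1,000 = 0.70.

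The student should report that **about 70% of uptake is energy-dependent**, defined as sensitive to azide plus deoxyglucose under these conditions, and give the variation across the triplicate wells. The other 30% is uptake that persisted with the inhibitors present.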